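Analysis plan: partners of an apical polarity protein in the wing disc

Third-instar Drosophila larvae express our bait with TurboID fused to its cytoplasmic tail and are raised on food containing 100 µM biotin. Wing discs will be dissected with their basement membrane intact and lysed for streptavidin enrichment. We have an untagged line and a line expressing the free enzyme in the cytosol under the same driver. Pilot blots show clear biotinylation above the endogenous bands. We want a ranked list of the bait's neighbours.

Labelling in an epithelium can be misplaced when HRP or APEX2 produces excess radicals, which appear to travel past nearby targets and react with matrix micrometres away. Those experiments need substrate or reaction time reduced until the biotin matches the bait. Our enzyme is TurboID, a ligase that uses ATP to activate biotin for reaction with lysines. It makes no radicals, so the basement membrane gives us no reason for that titration. We will keep the standard feeding conditions and proceed as follows.

1. We will confirm by routine staining that the fusion is apical, that biotinylation accompanies its expression and that the discs develop normally.

2. We will collect four independent biological replicates of each line, matching larval age, temperature and time on biotin food.

3. We will wash and lyse the discs in the cold, load equal amounts of protein onto streptavidin beads, wash stringently and digest with trypsin. Samples will run on the mass spectrometer in random order.

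4. We will identify proteins at a 1% false discovery rate and retain those quantified in at least three bait replicates. Naturally biotinylated carboxylases will provide a check on consistent capture.

5. For each protein and each control, we will calculate enrichment as mean log2 normalised intensity with the bait minus the corresponding control mean. The untagged line accounts for bead binding and endogenous biotin, while the free enzyme accounts for general cytosolic labelling. Proteins absent from the controls will be listed separately.

6. We will apply moderated t-tests with Benjamini–Hochberg correction. Candidates must show at least twofold enrichment and an adjusted P value below 0.05 against both controls, and will be ranked by enrichment over the free enzyme.

7. We will check for known apical partners and examine leading new candidates by immunostaining. Hits will be reported as neighbours, since proximity does not establish direct binding.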